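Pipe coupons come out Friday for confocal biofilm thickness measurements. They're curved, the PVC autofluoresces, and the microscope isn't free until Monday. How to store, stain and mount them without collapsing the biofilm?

Fix them on Friday, store them submerged at 4 °C, and image on Monday with a water-dipping objective and no coverslip. Drying is the main cause of collapse, so keep them wet throughout.

Transport the coupons in their own pipe water and dip gently to remove loose cells. Fix in 4% methanol-free formaldehyde in PBS for one to two hours at 4 °C, rinse twice, and store in PBS in the dark. Exchange liquids slowly down the container wall. Avoid ethanol and hardening mountants, which shrink the matrix, and glutaraldehyde, which adds fluorescence. Even formaldehyde can cause some shrinkage, so treat all coupons alike and report the thickness as fixed. It also rules out live/dead staining, which would need fresh coupons.

On Monday, stain with about 5 µM SYTO 9 for 20 to 30 minutes in the dark, then rinse gently. This mainly shows cells, so add a fluorescent lectin such as ConA at 50 to 100 µg/mL to see part of the matrix. PVC background is usually worst under violet and blue excitation. Check a clean coupon first, and have far-red SYTO 60 ready in case green is swamped. Some background is useful, as it marks the pipe surface, and a reflection channel does the same.

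Mount each coupon biofilm side up in a deep dish of buffer, held on silicone putty. Image along the bottom of the curve, where it is nearly level, and measure from the local PVC surface so that curvature doesn't inflate the thickness. A long-working-distance 20× or 25× lens, 1 µm steps and five to ten preselected fields per coupon are a good start. If the microscope is inverted, support the coupon face down on spacers in a flooded glass-bottom dish and use water immersion.

Before Friday, check objective clearance with a spare coupon, since the raised edges may stop you reaching focus. If the coupons can simply stay in the pipe until Monday, imaging them unfixed is better still.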